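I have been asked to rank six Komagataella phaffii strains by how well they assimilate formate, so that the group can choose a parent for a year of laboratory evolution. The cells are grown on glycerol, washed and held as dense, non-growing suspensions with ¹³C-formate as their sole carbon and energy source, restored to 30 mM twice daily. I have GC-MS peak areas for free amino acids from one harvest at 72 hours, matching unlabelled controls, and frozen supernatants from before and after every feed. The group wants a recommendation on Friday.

I cannot safely rank them on this harvest. Free amino acids turn over, so they can lose label they once held. Formate gives just one NADH when oxidised, and assimilating it costs ATP and reducing power. By day three these cells are probably starving, with unlabelled biomass carbon diluting the pools despite the feeds. A good assimilator that stalled early could come last.

First I will assay the supernatants. For each interval, consumption is the concentration after feeding minus that before the next feed, divided by hours and cell density. Then I will repeat the labelling and harvest at about 24 hours, or sooner if consumption drops sharply. That timing rests on little evidence, so I will also sample at 2 and 72 hours to see each strain's course.

I will rank on the drop in the corrected unlabelled fraction, M+0, against controls, starting with serine and methionine fragments lacking the carboxyl carbon. Methionine can stay labelled while other pools fade, so it cannot vouch for the old harvest. On Friday I will recommend the rerun.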